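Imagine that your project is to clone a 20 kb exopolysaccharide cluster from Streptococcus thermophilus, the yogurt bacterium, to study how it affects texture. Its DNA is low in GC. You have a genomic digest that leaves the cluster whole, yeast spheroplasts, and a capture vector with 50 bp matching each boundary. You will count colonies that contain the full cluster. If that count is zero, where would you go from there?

Your count depends both on recombination with the target and on removing empty vector. With certain Streptomyces clusters, 50 bp hooks between the ADH1 promoter and URA3 give nothing, and long arms alone give largely empty plasmid. Put 1 kb arms around the whole cassette, with counter-selection, and most clones are correct. They go outside because the internal gap tolerates only about 130 bp.

Why do the hooks fail? Probably because they are short, although sequence or placement could be responsible. You can choose a vector without settling that.

The advantage is known for closely related Streptomyces clusters in one yeast strain and vector family, and is not established for low-GC DNA like yours. You can check it directly. Build the long-arm version and cut a short linker between promoter and URA3, so that reclosure becomes lethal on 5-FOA while capture removes the cassette. Transform equal amounts of both vectors, using the same URA3-deficient spheroplasts and digest. Select for the backbone marker on 5-FOA, screen both ends and the middle by PCR, and continue with whichever gives more correct clones.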